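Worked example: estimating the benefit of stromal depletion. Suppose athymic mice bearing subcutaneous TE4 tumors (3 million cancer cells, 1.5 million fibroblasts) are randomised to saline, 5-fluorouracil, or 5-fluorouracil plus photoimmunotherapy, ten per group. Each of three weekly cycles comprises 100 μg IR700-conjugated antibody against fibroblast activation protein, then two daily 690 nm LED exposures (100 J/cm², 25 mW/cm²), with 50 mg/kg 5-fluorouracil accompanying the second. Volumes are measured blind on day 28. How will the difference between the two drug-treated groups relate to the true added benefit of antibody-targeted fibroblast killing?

I notice that the combination group receives light, conjugate and extra handling together, so I need to ask whether any of these slows growth without killing fibroblasts.

I'll start with the light. Tissue absorbs weakly at 690 nm, and 25 mW/cm² is well below the irradiances normally used to heat tumors. I'd roughly expect a degree or two of warming at most, whereas meaningful thermal sensitization generally needs sustained temperatures around 40°C or higher. Endogenous photosensitizers also absorb little here. To distort the comparison, light alone would have to produce an appreciable share of the growth delay, which seems unlikely.

Next I consider unbound conjugate lingering in the tumor. It can generate some singlet oxygen, but IR700 is hydrophilic and kills far more efficiently when antibody holds it against a cell membrane. I'd expect a minor contribution. Better drug penetration after fibroblast death would count as part of the benefit being measured.

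Finally, 100 J/cm² at this irradiance takes 4,000 seconds, or about 67 minutes. Six such sessions of restraint or anesthesia could matter if they caused chilling or sustained weight loss. With the mice kept warm, I'd expect little effect on volume, and matching the handling across groups is easy.

I therefore expect the day 28 difference to be a reasonable estimate of the true added benefit of targeted fibroblast killing on top of 5-fluorouracil, with little systematic inflation. It won't distinguish synergy from an additive effect, since there is no photoimmunotherapy-only group, but the stated comparison doesn't require that.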